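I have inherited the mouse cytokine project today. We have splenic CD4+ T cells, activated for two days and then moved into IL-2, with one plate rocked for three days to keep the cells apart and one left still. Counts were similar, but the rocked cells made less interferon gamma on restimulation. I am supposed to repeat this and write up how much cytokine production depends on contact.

Those rocked cells might simply be less activated. In activated human CD4+ cells, gentle agitation can reduce CD25 and ICAM-1 even with IL-2 supplied, and similar counts would not reveal it. Support is slim, labs differ, and mice may behave differently, so I must check. I'll split each mouse's cells into matching plates, stain both markers at 0, 48 and 72 hours, and take log2(rocked / still) of their intensities. If they fall, my cytokine gap mixes motion, contact and activation. Blocking LFA-1 in still wells will probe contact another way.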